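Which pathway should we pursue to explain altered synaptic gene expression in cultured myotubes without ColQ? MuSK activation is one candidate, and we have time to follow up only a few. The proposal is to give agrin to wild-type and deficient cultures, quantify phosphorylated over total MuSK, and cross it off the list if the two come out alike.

Measure surface MuSK before crossing it off, using membrane-impermeable biotinylation and streptavidin capture from parallel unstimulated dishes, normalized to transferrin receptor.

Lysates contain every receptor, but agrin contacts only exposed ones, so phospho/total = phospho/surface × surface/total. With equal totals and everything relative to wild type, phospho/surface is therefore phospho/total divided by the surface level.

ColQ-deficient myotubes have normal totals and roughly 40% less surface MuSK, so their ordinary-looking ratio conceals a substantially higher quotient. That index doesn't prove MuSK drives the gene changes. Report both values and keep MuSK among your candidates.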